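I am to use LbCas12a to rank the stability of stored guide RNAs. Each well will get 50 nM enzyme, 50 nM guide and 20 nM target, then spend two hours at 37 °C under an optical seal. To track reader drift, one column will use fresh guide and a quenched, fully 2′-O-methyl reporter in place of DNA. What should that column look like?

Evaporation is the obvious worry in a long, warm run, but the seal should handle that.

I am less comfortable that our flat line depends on something merely described as resistant. A suppressed process usually continues a little, and a readout that accumulates product makes a little look large. I remember that Pichia yeast secreting a protein from a methanol-controlled gene can stain a membrane fully with no methanol, probably because leaked protein builds up and the stain saturates.

My leak would be slow cutting of the modified strand, and every freed fluorophore would stay in the well. So I expect the column may climb, though less than DNA. If I called that drift and subtracted it, I would understate every guide's activity and might write off weak ones as dead.

The chemistry is something I have to know rather than deduce. Activated LbCas12a can cleave both fully 2′-O-methyl and fully phosphorothioate reporters. Complete protection takes locked nucleic acid (LNA) at every position, since partial substitution only delays or steers cuts. Labs don't all agree, so I'll order the fully LNA strand and run it beside ours and plain DNA, each at 200 nM, with and without target, for three hours. The drift column gets a reporter only if it ignores target and stays full length on a urea gel.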